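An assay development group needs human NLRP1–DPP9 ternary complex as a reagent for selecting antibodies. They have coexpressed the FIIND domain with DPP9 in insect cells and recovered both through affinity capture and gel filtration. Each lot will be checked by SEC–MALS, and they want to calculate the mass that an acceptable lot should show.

Light scattering weighs whatever remains associated after dilution. Cleaved FIIND retains its UPA, so these constructs yield mainly binary complex, despite copurifying.

From Kd = F × empty/occupied, where F is free FIIND, occupancy equals F/(Kd + F). Taking Kd as 3 µM and F as 0.5 µM gives about 15%, leaving essentially DPP9 dimer at 200 kDa.

Ternary assembly therefore requires independent UPA, so coexpress SUMO fused directly to UPA at residue 1213. Adding one FIIND and one UPA predicts 200 + 35 + 18 = 253 kDa. Reports are mixed, so check the leading peak against a lot without SUMO–UPA.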